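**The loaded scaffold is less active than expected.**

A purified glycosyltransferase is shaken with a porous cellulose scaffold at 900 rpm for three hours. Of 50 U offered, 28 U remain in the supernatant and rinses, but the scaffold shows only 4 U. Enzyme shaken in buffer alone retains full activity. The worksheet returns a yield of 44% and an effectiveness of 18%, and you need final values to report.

**Suspect losses in the liquid.** Shaking with a scaffold can inactivate unbound enzyme, which the worksheet counts as immobilized. A buffer-only control cannot detect this. The error is greatest at low binding and can be around twofold, although its size must be measured for each system.

**Recalculate from protein.**

1. Measure total protein offered (P₀) and recovered in the supernatant and rinses (P₁). Blank with buffer shaken with scaffold, and rule out precipitate.
2. Compare 50/P₀ with 28/P₁. A decline beyond replicate error indicates inactivation in solution.
3. Report yield as (P₀ − P₁)/P₀.
4. Report effectiveness as 4/[(P₀ − P₁) × (50/P₀)].
5. Mark 44% as apparent. Without protein data, state that yield is at most 44% and effectiveness is at least 18%.

These steps require nearly pure enzyme, because selective binding from crude extracts also changes specific activity.

**Adjust the mixing if needed.** If specific activity fell, try a lower speed. Compare activity per gram of scaffold before switching, since faster shaking may still give the better catalyst.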